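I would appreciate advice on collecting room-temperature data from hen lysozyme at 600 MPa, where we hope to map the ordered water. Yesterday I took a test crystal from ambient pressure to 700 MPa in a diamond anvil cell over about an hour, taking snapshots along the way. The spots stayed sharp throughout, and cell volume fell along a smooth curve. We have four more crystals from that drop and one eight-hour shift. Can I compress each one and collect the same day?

Sharp spots and a smooth volume curve arise when the molecules and their contacts compress gradually and the unit cells remain alike. Trouble comes when a crystal meets a conformational transition and loses its long-range order on the way through. Such a crystal may need a night well below that pressure before it is taken higher. Yours passed the target on an ordinary ramp with neither a loss of diffraction nor a break in volume, so go ahead with same-day collection.

Use yesterday's medium and compression rate to bring a fresh crystal to 600 MPa. Start collecting as soon as the pressure and lattice dimensions have leveled off, and measure the pressure again afterward to detect drift. Keep the dose modest, since radiation damage builds quickly at room temperature. If the anvil cell's aperture limits completeness, merge data from crystals in different orientations.

Save one crystal for an ambient structure in the same medium. Compare the water sites at matched resolution, because the number you can model depends strongly on it.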